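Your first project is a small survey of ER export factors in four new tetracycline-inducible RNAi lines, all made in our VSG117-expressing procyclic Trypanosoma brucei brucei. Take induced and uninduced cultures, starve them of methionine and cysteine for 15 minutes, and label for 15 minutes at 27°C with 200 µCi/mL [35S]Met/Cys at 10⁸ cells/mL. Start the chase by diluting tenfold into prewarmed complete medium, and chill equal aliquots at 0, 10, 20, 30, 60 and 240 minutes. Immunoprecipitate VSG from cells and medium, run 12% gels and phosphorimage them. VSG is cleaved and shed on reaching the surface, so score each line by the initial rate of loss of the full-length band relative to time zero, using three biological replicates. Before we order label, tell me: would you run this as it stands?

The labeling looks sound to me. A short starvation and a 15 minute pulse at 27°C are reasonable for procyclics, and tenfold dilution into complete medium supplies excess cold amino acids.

Your score, though, demands an unusually sharp end to the pulse. An initial rate comes from small differences between strong bands, so even modest incorporation after time zero could cancel the decline. A flat early curve could then mean a transit lag, an export defect or continued labeling, and three replicates would reproduce the ambiguity.

That tells me the score is vulnerable, but not that dilution will fail. The missing fact comes from limited experimental evidence rather than from deduction: certain VSG-expressing procyclic RNAi lines go on incorporating label for up to about 30 minutes in complete medium, and their signal initially rises. Other lines chase cleanly, so I cannot say which kind your four will be. The affected interval would, however, cover most of your early measurements.

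I would order the label but add cycloheximide to the prewarmed chase medium, treating induced and uninduced cultures identically. Set the dose in a small pilot comparing none, 10 and 100 µg/mL final over the first half hour, and use the lower drug dose if it stops cell-associated plus shed VSG from rising. Then keep your sampling schedule. Continue adding the two fractions during the survey, since a falling total would warn that degradation or poor recovery is being scored as export.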